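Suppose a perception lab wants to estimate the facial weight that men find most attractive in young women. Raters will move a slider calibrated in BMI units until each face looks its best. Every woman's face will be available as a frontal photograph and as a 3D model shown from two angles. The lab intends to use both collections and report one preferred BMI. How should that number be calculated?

A quick grand mean could describe neither collection. Write the mean photograph setting as P and the mean 3D setting as P + d. If a fraction w of trials use 3D, then

grand mean = (1 − w)P + w(P + d) = P + wd.

Unless d is zero, the answer depends on the lab's mix of trials. For women adjusting young white men's faces around BMI 22, d is roughly 1.4 units. Either the angled view reveals something about weight, or the making of the models weakens weight's influence and settings stay mid-slider, with neither account the favourite.

Women's faces need their own estimate. Let each man adjust the same faces in both formats, in randomized blocks. Subtracting his photograph mean from his 3D mean cancels his general taste, and averaging across men gives d. Repeat with the slider recentred, since means that follow its middle suggest indifference or range bias.

The lab should report two means and their measured difference.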